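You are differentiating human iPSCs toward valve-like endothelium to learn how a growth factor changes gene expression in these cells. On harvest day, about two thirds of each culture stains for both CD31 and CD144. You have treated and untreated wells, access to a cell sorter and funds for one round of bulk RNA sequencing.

**1. Is it enough to collect the double-positive cells?**

No. Vascular endothelium carries both markers and arises even in valve protocols. With vascular fraction f, measured expression is roughly (1 − f)E + fV, where E and V are the endocardial and vascular levels. If f is 0.2 and V is ten times E, the gene reads 2.8 times too high. A shift in f could therefore pass for a growth factor response, so measure it in every batch and condition.

**2. How should you sort?**

Add LEPR, which is enriched in endocardium including valve endothelium, and CLDN5, which marks vascular cells. Avoid selecting on NPR3, since this chamber endocardial marker would discard valve cells.

First, obtain antibodies against extracellular epitopes and test them on unfixed cells, including a vascular positive control. Many CLDN5 antibodies bind the cytoplasmic tail, making all live cells appear negative.

Next, stain for viability, CD144, LEPR and CLDN5. You can omit CD31 after confirming that all CD144+ cells carry it. Gate live singlets, then CD144+ cells, and plot LEPR against CLDN5 with boundaries from fluorescence-minus-one controls.

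Finally, collect LEPR+ CLDN5− cells, saving CLDN5+ cells separately as a matched vascular comparator. If LEPR resolves poorly, take CD144+ CLDN5− cells and confirm LEPR enrichment afterwards.

**3. What should you verify, and what can you claim?**

Run qPCR before sequencing. Both fractions should express CDH5, and the endocardial one should have more LEPR and far less CLDN5. Among genes you did not sort on, expect ADGRG6, ART4 and TMEM108 to favor endocardium, and PDGFB, A2M and PREX2 to favor the comparator. Low NPR3 is compatible with valve identity. If separation fails, seek other surface markers in human fetal single-cell data, examining valve, chamber and vascular clusters individually.

The sort has been shown in only one line and protocol, without transcriptome-wide proof of purity, so pilot yours. It leaves valve and chamber cells together, and they remain fetal-like. Report them as endocardial-enriched until benchmarked against primary valve cells.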